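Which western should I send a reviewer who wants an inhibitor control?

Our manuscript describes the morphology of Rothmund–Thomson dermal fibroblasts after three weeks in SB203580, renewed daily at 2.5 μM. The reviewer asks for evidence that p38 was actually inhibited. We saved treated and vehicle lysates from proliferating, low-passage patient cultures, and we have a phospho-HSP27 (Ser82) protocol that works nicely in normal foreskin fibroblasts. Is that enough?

Phospho-HSP27 is the customary control, but it can falsely suggest drug failure in Rothmund–Thomson fibroblasts, staying strong after p38 is shut down. Success in foreskin cells does not carry over. Probe your lysate pairs for total MK2 instead, since p38 phosphorylates it directly. Vehicle samples must show a resolved doublet around 45–50 kDa. Inhibition is confirmed when treatment abolishes the slower, activated band and the faster band stays. The HSP27 discrepancy is only thinly documented, so compare both markers if material permits, and base your reply on MK2.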